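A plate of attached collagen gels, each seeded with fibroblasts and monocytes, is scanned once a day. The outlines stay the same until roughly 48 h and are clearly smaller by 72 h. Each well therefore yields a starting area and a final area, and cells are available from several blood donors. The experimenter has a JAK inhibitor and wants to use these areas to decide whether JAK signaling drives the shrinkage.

Final area is the combined outcome of three days of signaling. An inhibitor changes it by suppressing its target while that target is needed. Unchanged contraction can therefore mean either that the pathway is dispensable or that treatment failed during the relevant period.

A single dose at casting cannot separate these readings. The ambiguity matters here because tofacitinib can be ineffective from 0 h yet largely block contraction from 24 h, whereas the TGF-β receptor inhibitor SB-505124 works early and fails late. Addition time must therefore be a variable.

If drug loss explained the early failure, redosing would solve it. If cells adapt, or early treatment has opposing effects on monocytes, it might not. The cause is unknown, so some gels must stay drug-free for the first day. The design follows from this.

1. Cast drug-free 250 µL gels in 48-well plates with about 200,000 fibroblasts and one million monocytes each. After 1 h at 37°C, add 750 µL medium, leave them attached and call this 0 h.
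2. Allocate triplicates per donor to vehicle, early and delayed arms. Add fibroblast-only gels, which should not contract, and an inhibition control given 5 µM SB-505124 at 0 h.
3. Gel plus medium totals 1 mL, so 10 µL of 100 µM tofacitinib gives about 1 µM. Dose the early arm at 0 h and the delayed arm at 24 h, giving the others vehicle each time. Keep the medium, which holds the secreted signals.
4. Scan daily, checking that vehicle gels are uncontracted at 24 h.
5. At 72 h, compute 100 × (uncontracted area − final area) / uncontracted area. Compare paired donor means, with delayed versus vehicle as the primary contrast.
6. Accept a negative only after confirming phospho-STAT3 suppression in parallel gels. An arm dosed twice helps separate fading activity from effects of early exposure.

Reporters cannot replace this test, since activity can fall in a pathway that was needed. Support for 24 h is narrow, so stagger additions across your own measured lag.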